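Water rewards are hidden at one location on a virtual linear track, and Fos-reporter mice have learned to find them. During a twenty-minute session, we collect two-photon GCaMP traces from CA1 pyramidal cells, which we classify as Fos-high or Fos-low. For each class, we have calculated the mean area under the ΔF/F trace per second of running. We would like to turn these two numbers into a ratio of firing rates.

Begin with one spike, which adds an area q to the trace. Under approximately linear summation, N spikes in time T give an area per second of A = qN/T = qf, where f is firing rate. Writing H and L for the classes:

A_H/A_L = (q_H/q_L)(f_H/f_L).

Setting g = q_H/q_L and rearranging gives:

f_H/f_L = (A_H/A_L)/g.

Treating both classes alike silently sets g to 1. Yet Fos-induced CA1 cells have smaller spike-evoked transients in slices, even with comparable decay and intrinsic electrophysiology. We therefore expect g below 1, making equal areas a sign of faster Fos-high firing, or of different spike patterns. Cell number appears nowhere in the formula, so imaging more cells cannot help.

The expectation rests on sparse slice data and supplies no universal g. Obtain yours by imaging neighbouring H and L cells during current-clamp stimulation, with indicator expression matched to the track experiment. Include single spikes and bursts, and divide each response's area by its spike count to get q. Combine uncertainties across mice, and report a range if g depends on spike count.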